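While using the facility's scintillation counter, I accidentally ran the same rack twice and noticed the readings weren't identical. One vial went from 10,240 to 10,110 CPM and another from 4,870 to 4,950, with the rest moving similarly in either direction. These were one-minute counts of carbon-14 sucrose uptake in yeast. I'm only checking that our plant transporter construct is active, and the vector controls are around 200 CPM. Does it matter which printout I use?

No, either printout is fine, and both show that your construct is active. Those two vials are roughly 50 and 25 times the vector control, while the readings moved by less than 2%.

Radioactive decay is random, so repeat counts rarely match. The standard deviation is about the square root of the total counts, which is 100 for a one-minute reading of 10,000 and 70 for one of 4,900. Your differences of 130 and 80, with the rack moving in both directions, are just what that predicts.

Use the first printout for all the vials and file the second as a recount. Averaging them is also fine, as long as you treat each vial as one sample.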